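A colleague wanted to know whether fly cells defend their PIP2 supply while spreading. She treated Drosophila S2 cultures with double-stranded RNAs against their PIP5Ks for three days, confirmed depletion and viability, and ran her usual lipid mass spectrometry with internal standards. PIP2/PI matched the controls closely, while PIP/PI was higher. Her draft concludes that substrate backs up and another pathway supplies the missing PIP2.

The draft's conclusion is premature, because a drop in PI could explain both observations. Were PI and PIP2 each to fall by a quarter, their ratio would hold, and constant PIP would seem a third higher. Good viability does not exclude this. Sustained PIP5K depletion can lower PI in epithelial cells, although whether fly cells respond similarly is unknown.

She should reopen the peak tables and compare PI over its internal standard between equally seeded cultures within each experiment, using counts or protein to account for growth. The ratios stand only if the confidence interval rules out a consequential shift.

Failing that, she should express each standard-corrected lipid per independent unit of input and assess the noise. Resolving a fractional change d at 80% power takes about 16 × (CV/d)² cultures per group, where CV is the controls' coefficient of variation. If her data fall short, the draft should say "undetermined."

Her best next experiment is then a half-hour inhibitor titration, with activity verified in fly cells, PI rechecked and a second compound for confirmation.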